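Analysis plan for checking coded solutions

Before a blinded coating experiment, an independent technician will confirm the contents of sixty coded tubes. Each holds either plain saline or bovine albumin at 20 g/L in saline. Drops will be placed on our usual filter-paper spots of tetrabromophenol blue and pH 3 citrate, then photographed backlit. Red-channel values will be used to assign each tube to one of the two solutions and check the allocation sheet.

We will use the existing pH 3 paper. Buffer pH matters when this assay must quantify bovine albumin in saline at up to 1000 mg/L. In that range, pH 4 gives a calibration two to three times steeper, which helps separate similar concentrations.

Here, every tube contains either no albumin or twenty times the top of that range. The conventional paper turns an unmistakable blue-green to blue with so much protein, while the saline spots stay yellowish. No concentration will be estimated, and a steeper calibration would change none of the assignments.

Each sheet will carry known saline and known 20 g/L albumin controls, along with duplicate drops from the coded tubes. All spots on a sheet will receive the same volume and appear in one photograph. We will record the mean red value inside each spot and place the cutoff halfway between the two control means. Tubes whose duplicates disagree will be spotted again. Tubes that match the allocation sheet will be released, and any that do not will be replaced.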